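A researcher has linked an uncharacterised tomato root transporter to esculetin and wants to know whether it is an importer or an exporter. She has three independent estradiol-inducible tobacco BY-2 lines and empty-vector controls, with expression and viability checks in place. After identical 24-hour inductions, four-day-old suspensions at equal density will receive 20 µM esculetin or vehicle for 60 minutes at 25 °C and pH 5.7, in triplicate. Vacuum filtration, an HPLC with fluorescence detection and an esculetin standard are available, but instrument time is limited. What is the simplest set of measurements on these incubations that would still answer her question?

Start with where a difference would be visible. Assuming roughly 100 mg of cells per millilitre, the cells occupy a tenth of the suspension, and simple equilibration puts about 2 of the 20 nanomoles in each millilitre inside them. An exporter that halved this would change the cellular content twofold but the medium by only about 5%. Medium losses could also reflect oxidation by wall peroxidases, so the cells are the better use of instrument time.

Next, consider whether an exporter would have anything to export. Esculetin is small and, with a pKa around 7.5, almost entirely neutral at pH 5.7. It should diffuse in appreciably within an hour, giving a control level that a transporter could raise or lower. Preloading and an efflux time course are therefore unnecessary.

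The harder question is whether it remains esculetin. Tobacco cells readily glucosylate hydroxycoumarins and store the products. The equilibrated free pool is only about 20 nanomoles per gram, so conversion at even one nanomole per gram per minute would turn it over three times during the incubation. Most of what entered could then elute as esculin or cichoriin, leaving an active importer with an unremarkable esculetin peak. Hydrolysis returns those glucosides to the compound for which she has a standard, without adding injections. Endogenous coumarins will be released too, but chromatography separates scopoletin, and vehicle samples reveal any native esculetin.

She should therefore measure total cellular esculetin at 60 minutes. Filter, rinse briefly with cold medium, weigh, extract in methanol, evaporate, and digest with β-glucosidase near pH 5. Three lines and one control require twelve treated injections plus four pooled vehicle samples. As the one precaution, digest a duplicate extract longer to confirm that release has plateaued. Background-corrected content per gram consistently above the empty vector indicates import, and consistently below indicates export. Agreement across all three lines would make that assignment fairly secure, assuming a plasma membrane protein, whereas no difference would leave direction unresolved.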